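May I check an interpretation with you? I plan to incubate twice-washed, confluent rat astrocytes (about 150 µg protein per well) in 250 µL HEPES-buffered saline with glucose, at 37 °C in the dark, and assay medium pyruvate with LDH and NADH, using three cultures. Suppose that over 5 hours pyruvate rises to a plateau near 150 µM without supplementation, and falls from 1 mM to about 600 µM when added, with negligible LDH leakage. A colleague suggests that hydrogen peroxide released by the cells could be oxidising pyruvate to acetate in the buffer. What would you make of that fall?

Peroxide does decarboxylate pyruvate, one for one, so I'd start with how much is needed. Losing 400 µM from 250 µL means 100 nmol per well, or about 2.2 nmol per minute per mg protein for five hours. My rough expectation for peroxide release from unstimulated astrocytes is a tenth of that or less, and their catalase and glutathione peroxidase would compete for it. It could explain a few percent, perhaps a tenth, of the fall.

Could the buffer supply more? HEPES can generate peroxide when illuminated, especially with riboflavin, but this is simple saline in the dark. I also wonder about escaped LDH reducing pyruvate outside the cells, but leakage is negligible and the incubation buffer supplies no NADH. Meanwhile, the required rate is comfortably within the capacity of monocarboxylate transport and astrocyte metabolism.

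I would read the fall as net cellular uptake and metabolism, roughly 130 nmol per hour per mg, probably through reduction to lactate and mitochondrial oxidation, with some alanine formation. The plateau near 150 µM fits a balance between release and uptake, which 1 mM tips towards uptake. Adding catalase would answer your colleague directly, and I'd expect it to leave the fall almost unchanged.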